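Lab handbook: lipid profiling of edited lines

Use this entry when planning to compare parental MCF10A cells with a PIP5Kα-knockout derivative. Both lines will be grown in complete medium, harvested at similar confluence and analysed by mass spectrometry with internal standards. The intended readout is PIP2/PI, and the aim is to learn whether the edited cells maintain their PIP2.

1. Confirm which genes are targeted. Silencing PIP5Kα and PIP5Kγ together lowers measured PI, which can make a flat ratio misleading. Removing PIP5Kα alone leaves PI unchanged in MCF10A cells, so the standard ratio is appropriate for this comparison.

2. Grow and harvest the lines side by side in at least three independent experiments. Matching keeps differences in medium and handling from being mistaken for effects of genotype.

3. Add internal standards before extraction, and correct each lipid against its own standard. This accounts for losses during preparation.

4. Divide corrected PIP2 by corrected PI. Because both come from the same extract, this removes variation in the amount of material harvested and improves precision.

5. Express each knockout ratio relative to its matched parental ratio, and calculate a confidence interval across experiments. The interval shows how large a loss the data can exclude.

6. Read a lower ratio as reduced PIP2, and a tightly estimated unchanged ratio as maintained PIP2, for which compensation is worth considering. Report PIP2/PI as the primary result for this line.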